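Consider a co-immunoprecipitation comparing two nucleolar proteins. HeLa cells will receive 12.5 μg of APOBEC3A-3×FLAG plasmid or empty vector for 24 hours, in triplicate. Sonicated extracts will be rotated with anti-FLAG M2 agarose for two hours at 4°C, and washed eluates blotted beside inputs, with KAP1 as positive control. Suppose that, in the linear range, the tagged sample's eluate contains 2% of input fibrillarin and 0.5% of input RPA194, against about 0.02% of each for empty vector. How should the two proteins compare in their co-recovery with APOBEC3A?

Anti-FLAG agarose captures tagged APOBEC3A along with whatever remains associated with it through the washes. Expressing each eluate band as a percentage of its own input cancels differences in protein abundance and antibody sensitivity, so fibrillarin and RPA194 can be compared directly.

Nucleolar proteins can be sticky, so might the beads account for these signals? The empty-vector sample measures exactly that, using the same beads, antibody and washes, and recovers only 0.02% of each. Fibrillarin is 100-fold above this background and RPA194 is 25-fold above it. Bead binding thus explains only about 1% and 4% of their respective signals, far too little to alter the comparison.

Subtracting background leaves 1.98% for fibrillarin and 0.48% for RPA194, a ratio of about 4.1. Both proteins co-recover with tagged APOBEC3A, whether through direct contact or a shared complex, and fibrillarin does so about four times as efficiently as RPA194, measured as a fraction of its input.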